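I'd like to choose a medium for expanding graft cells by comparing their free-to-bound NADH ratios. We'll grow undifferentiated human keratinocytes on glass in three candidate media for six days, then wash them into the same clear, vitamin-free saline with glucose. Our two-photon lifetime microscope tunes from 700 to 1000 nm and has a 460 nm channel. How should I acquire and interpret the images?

Fluorescence from the different media is the obvious concern, but your common saline takes care of that.

What washing leaves behind is the cells' own structural material. When a sample glows in the same band as the target, its light is credited to the target, and if a treatment alters that glow, no shared blank corrects it. People following gel crosslinking by fluorescence meet this when their reagents dim the tissue matrix itself, possibly by oxidation, making crosslinking read low or even negative.

Your cells, though undifferentiated, are rich in keratin. It emits alongside NADH with a lifetime near 1.5 ns, within the bound NADH range, and should drag the ratio down. A medium that encouraged keratin accumulation could win your comparison for a metabolic effect it never had.

Excite at 720–750 nm, because keratin interference climbs steeply from about 780 nm. Before comparing media, sweep from 725 to 810 nm on keratinocytes and fibroblasts. A rise in mean lifetime toward 1.5 ns in keratinocytes alone suggests keratin, and you should settle on one wavelength below that rise. Fit two exponentials and compare amplitude-weighted mean lifetimes, remembering that neither a good fit nor a mitochondrial mask excludes keratin. Immunoblot for keratins 5 and 14 in each medium and, if feasible, silence one alongside a non-targeting control. Report the ratio as apparent, and don't rank the media by it if keratin abundance differs among them.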